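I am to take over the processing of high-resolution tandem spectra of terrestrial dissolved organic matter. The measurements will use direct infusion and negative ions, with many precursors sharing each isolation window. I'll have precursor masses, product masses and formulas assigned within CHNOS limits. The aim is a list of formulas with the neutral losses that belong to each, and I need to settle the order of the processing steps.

Most people would start by keeping only losses that fit each formula. That would cost me every match capable of challenging it. Some of these precursors, especially CHOS, match P, Cl or F losses, although the evidence is meager. Buried ions, wrong assignments or luck might explain that.

So I'll first match all precursor-product differences against a list including those elements, then compare with the formulas. Agreement means I keep the formula, while a few matches settle nothing. If contradictions recur, I'll mark it uncertain and seek independent confirmation before reporting another element.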